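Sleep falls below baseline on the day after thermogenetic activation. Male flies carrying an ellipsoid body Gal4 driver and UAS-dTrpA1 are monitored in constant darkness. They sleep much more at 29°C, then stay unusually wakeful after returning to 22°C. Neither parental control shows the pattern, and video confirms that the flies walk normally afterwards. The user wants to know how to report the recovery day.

Reporting "negative rebound" now could wrongly give two effects one cause. Ventral nerve cord neurons in the driver may produce the wakefulness even though brain neurons produce the sleep. Clean controls and video cannot distinguish these sources.

Add tsh-Gal80 to suppress cord expression, provided the target does not express tsh. Compare GFP with and without it at equal settings, requiring an unlabelled cord and a labelled target. Rerun males in darkness, with experimental and parental genotypes each carrying or lacking Gal80, through baseline, 24 warm hours and a full recovery day.

Score each phase as the experimental shift from baseline minus the control shift. Compare these scores statistically between Gal80 conditions, because a lost significance star proves no difference.

- If only the wakefulness disappears and induction is comparable, report that it requires tsh-expressing cells. Weaker induction could simply have shrunk a real rebound.
- If both phases remain, report homeostasis as possible.
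- If neither remains, attribute neither solely to the brain target.

Support for this separation comes from very limited work, so check each driver individually.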